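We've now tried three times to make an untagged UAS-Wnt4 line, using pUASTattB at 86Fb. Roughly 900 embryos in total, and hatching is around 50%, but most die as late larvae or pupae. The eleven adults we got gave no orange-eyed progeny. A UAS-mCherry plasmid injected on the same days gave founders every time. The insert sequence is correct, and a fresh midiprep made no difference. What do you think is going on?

My best bet is that leaky Wnt4 expression is killing the animals, and I'd switch to an insulated vector. The hsp70 promoter in pUASTattB has some activity without Gal4, injected embryos carry many copies, and a secreted signal can harm tissue well beyond the cells making it. Eleven survivors is too few to expect a founder.

Less likely is stray Gal4 in the injection stock, so check whether your mCherry larvae fluoresce strongly without a driver. The late deaths and fresh prep argue against dirty DNA.

For the next attempt, I would do the following:

1. Reclone into an attB UAS backbone with gypsy insulators flanking the cassette, which can give untagged Wnt4 lines at 86Fb. More embryos, less DNA, cooler rearing or another site may not rescue your current plasmid.
2. Inject 200 to 300 embryos alongside mCherry in the same backbone. Wnt toxicity varies between labs and insulators may not always cure it, so compare survival to adulthood before scaling up.
3. If they still die, try an FRT-flanked transcriptional stop cassette between the promoter and Wnt4. This should suppress the leak and keeps the protein untagged. You then remove the cassette with FLP in your experimental cross.

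To confirm the cause, inject a frameshifted version in pUASTattB alongside. Normal survival would implicate Wnt4 protein. Gal80 won't help with leak that is independent of Gal4.

Before cloning, check FlyBase for existing UAS-Wnt4 stocks, as lines have been published. CRISPR activation of the endogenous gene is another fallback.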